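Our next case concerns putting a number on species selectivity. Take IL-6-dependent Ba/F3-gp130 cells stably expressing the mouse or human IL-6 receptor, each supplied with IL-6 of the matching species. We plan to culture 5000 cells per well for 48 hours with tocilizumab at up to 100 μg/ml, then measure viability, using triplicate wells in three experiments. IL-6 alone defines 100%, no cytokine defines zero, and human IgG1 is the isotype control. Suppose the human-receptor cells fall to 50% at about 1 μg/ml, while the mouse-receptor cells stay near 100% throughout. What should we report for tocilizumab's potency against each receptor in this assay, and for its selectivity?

I have a midpoint for one curve and only a limit for the other, so I first want to know whether the flat curve is meaningful. Could the mouse-receptor cells be insensitive to any receptor blocker? Cytokine-independent growth would do that, but these cells depend on IL-6, and their scale is defined by that dependence. A large receptor reserve could blunt inhibition, but it would have to conceal blockade at roughly 670 nM antibody, a hundred times the concentration that halves the human response. That seems unlikely, particularly as tocilizumab is known not to recognise the mouse receptor appreciably. A mouse-receptor blocker such as MR16-1 would confirm sensitivity, but I don't need it to report this result.

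I also ask what normalisation cancels. It removes differences in background and maximal growth, but not differences in receptor density or in how strongly each IL-6 binds its receptor. These could plausibly shift an IC50 severalfold. That would matter if I claimed a ratio of binding affinities, but it doesn't invalidate a comparison of potency in this assay.

Assuming the isotype is flat, I would report an IC50 of about 1 μg/ml, or roughly 7 nM, against the human receptor. For the mouse receptor, I would report no detectable inhibition up to 100 μg/ml, giving an IC50 above 100 μg/ml without extrapolating a fit. Selectivity is therefore greater than about 100-fold for the human receptor in this assay, a lower bound set by the highest dose tested, and I would state the IL-6 concentrations alongside it.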